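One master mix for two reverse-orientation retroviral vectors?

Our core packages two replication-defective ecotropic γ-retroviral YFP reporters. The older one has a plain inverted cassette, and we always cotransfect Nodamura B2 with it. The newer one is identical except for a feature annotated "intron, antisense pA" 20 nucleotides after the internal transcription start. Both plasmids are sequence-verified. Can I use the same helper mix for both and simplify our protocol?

Keep two mixes, with B2 only in the one for the older vector.

That construct makes complementary transcripts, and B2 partly offsets the damage from the resulting duplex RNA. The newer construct cuts the antisense message short, which is the more effective remedy and can give around a million TU/mL or somewhat more. The benefits do not add up. Once the duplex is gone, B2 tends to cost titer, perhaps by binding the genome and obstructing packaging.

That explanation is a guess, and the effect has not been widely examined. Before finalizing your protocol, make the new vector with and without B2 on three or more occasions, equalizing DNA with empty plasmid. Choose dilutions giving fewer than 20% YFP-positive cells, multiply that fraction by the number seeded, and divide by the inoculum in mL.

Should the new vector disappoint without B2, check whether a splice donor and acceptor surround its packaging signal, since they may divert splicing. For customers ordering VSV-G, also consider that intron-free progeny may transduce the packaging cells and bring the duplex back.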